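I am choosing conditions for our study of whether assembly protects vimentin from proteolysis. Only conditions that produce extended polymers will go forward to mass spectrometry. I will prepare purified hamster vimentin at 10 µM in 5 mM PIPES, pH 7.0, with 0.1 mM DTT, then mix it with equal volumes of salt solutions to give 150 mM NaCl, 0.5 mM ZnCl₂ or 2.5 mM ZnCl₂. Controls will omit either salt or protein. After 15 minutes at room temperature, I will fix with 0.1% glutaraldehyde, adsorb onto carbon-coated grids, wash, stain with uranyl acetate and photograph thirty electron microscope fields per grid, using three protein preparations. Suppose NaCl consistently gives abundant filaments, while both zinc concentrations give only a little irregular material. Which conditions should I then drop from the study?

Your NaCl filaments would show that the protein can assemble and that your grids and stain work. With three preparations and thirty fields per grid, I would not blame a bad batch or a few unlucky fields for the zinc result, and the protein-free controls should tell you whether the irregular material is just a zinc or stain deposit.

But where did the vimentin go? Every assembly mixture contains 5 µM protein, yet the zinc grids show very little. It might remain as small soluble units that are hard to see. It might also have formed something that never stayed on the carbon, since you photograph only what survives fixation, adsorbs and withstands washing.

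Those steps suit the separate, flexible filaments that form in NaCl. Zinc binds directly to this acidic protein and can bridge neighbouring molecules, changing their charge and drawing them into bundles or large networks. These could settle in the tube, wash off the grid or collect in a few clumps too thick to image. Assemblies held together by reversible zinc binding could also come apart during washing if the mild fixation failed to secure them. Any of these losses could recur at both concentrations and in all three preparations, so consistency cannot exclude them. You would then discard conditions that make extended polymers, possibly the ones that protect best against proteolysis.

Zinc could instead be making amorphous aggregates, and I cannot tell which is true from these grids. Pelleting alone would not settle it, because both aggregates and polymers sediment. You need to know the material's shape as well as its amount.

I would drop nothing yet. Repeat the mixtures without fixative, centrifuge part of each and compare pellet and supernatant on a gel, including your NaCl and no-salt samples. Examine the remainder in its own buffer by differential interference contrast microscopy for bundles or fibrous networks. Drop a zinc condition only if its protein stays soluble or is accounted for by clearly nonfibrous clumps.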